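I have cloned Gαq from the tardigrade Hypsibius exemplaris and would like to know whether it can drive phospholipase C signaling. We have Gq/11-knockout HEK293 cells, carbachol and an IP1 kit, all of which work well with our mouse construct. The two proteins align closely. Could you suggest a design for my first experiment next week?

The usual approach is to transfect Gαq alone and try remedies singly if it fails, but that can discard two additions that only work together. A nematode Gαq can stay silent with either the chaperone RIC-8A or extra M3 receptor, yet respond with both.

Start with 3 µg Gαq, 2 µg RIC-8A, 0.6 µg M3 and 2.4 µg empty vector per 10 cm dish. Evidence is narrow, laboratories disagree, and tardigrades may differ. Check by comparing carbachol curves with neither, either and both additions, each against a matched control lacking Gαq.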